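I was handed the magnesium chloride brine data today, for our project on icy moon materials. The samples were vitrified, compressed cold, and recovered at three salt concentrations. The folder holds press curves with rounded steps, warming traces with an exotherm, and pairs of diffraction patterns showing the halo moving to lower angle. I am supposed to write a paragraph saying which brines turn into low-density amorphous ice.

A quick write-up would count every expanding brine as polyamorphic, including any that just softened and let go of its densification. Nothing in this folder separates those cases, so today's attribution can only be provisional.

What I really need to know is whether each dense glass has a lower glass transition of its own. I'll request pressure-annealed samples, plus water and a strong brine. I'll heat each just through its exotherm, stop before ice forms, anneal around 128 K for 30 minutes, cool, and measure again.

Two different transitions would favor polyamorphism. A single large one, repeated and matching the strong brine, would favor relaxation. I mustn't judge from the repeat alone, because the evidence is the lower transition vanishing from the first run.

I also want patterns every 2 K, to see whether halos coexist or drift. Salt broadens them, so I'll trust drift only if the calorimetry agrees.

Even for LiCl, labs get differing results. I can't borrow its temperatures or cutoff without checking them across this series.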